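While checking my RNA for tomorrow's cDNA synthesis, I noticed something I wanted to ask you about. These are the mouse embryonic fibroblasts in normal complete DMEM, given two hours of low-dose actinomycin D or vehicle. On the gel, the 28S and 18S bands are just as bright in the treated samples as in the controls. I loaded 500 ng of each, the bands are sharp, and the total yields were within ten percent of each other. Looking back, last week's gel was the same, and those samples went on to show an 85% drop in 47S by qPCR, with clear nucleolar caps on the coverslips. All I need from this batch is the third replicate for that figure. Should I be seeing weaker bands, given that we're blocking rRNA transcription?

No, equally bright bands are exactly what you should see. The 28S and 18S bands are mature rRNA, which lasts for days, so two hours without new synthesis barely dents the pool. You also loaded equal masses of RNA, most of which is rRNA, so the bands would look alike anyway. The 47S precursor turns over within minutes, which is why the qPCR shows the effect.

Sharp bands and matching yields mean the prep looks good, so go ahead with tomorrow's cDNA just as you did for the first two replicates.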